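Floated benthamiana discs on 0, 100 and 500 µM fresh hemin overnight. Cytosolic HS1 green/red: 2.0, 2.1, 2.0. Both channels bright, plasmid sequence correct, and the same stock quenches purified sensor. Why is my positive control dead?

My best bet is that the hemin isn't getting in. Floating benthamiana discs on it can leave even the cytosolic ratio flat, probably because hemin aggregates and barely crosses the cuticle. This varies between labs, so check with 5-aminolevulinic acid (ALA), which makes the cells produce their own heme. Saturation comes second: original HS1 binds heme so tightly that it is essentially full in yeast cytosol, though it can still respond in leaves. Less likely, overnight incubation let heme oxygenase clear an early rise.

One experiment should separate these:

- Express HS1, the weaker HS1-M7A and the nonbinding M7A/H102A variant in separate patches of the same leaves, using four plants.
- After two to three days, float discs on 0, 0.5, 1 or 2 mM ALA in 20 mM Tris, pH 7.4.
- In parallel, infiltrate 0, 25 or 100 µM hemin, diluted from fresh alkaline stock into 10 mM HEPES, pH 7.5, with matched vehicle.
- Keep the tissue dark to limit photodamage, and image with fixed settings at 1, 4 and 16 hours for hemin, and 24 for ALA.

If HS1 drops with ALA, the sensor works, so make that your positive control. If it drops with infiltrated hemin, it was delivery, or timing if it rebounds by morning. If HS1 sits well below the nonbinder and only M7A drops, it was saturation, so switch to M7A. If all three read alike, check untransformed tissue for background and narrow the red window to about 600 to 630 nm to exclude chlorophyll.

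For the opposite control, deplete heme with 125 to 500 µM gabaculine, or infiltrate 0.5 to 1 mM succinylacetone, and look for a rising ratio over 24 to 48 hours.

Check your existing images too, because lower ratios at the cut edge would point to uptake.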